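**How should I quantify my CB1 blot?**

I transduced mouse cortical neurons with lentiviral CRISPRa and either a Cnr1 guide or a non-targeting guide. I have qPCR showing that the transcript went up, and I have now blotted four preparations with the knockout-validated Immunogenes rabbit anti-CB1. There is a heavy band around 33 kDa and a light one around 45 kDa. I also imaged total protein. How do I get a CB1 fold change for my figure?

**Best answer**

Make 45 kDa your primary readout before measuring. With this antibody, expect CRISPRa to raise it roughly two- to fivefold while 33 kDa barely moves. Using the heavy band or the sum can therefore hide activation. Knockout validation shows that a band needs Cnr1, which does not guarantee that extra transcription increases it.

Within each band's linear range, divide its signal by total protein, then by that band's normalized control mean. Report both bands. Results are mixed across labs, so check yours with a second CB1 antibody.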